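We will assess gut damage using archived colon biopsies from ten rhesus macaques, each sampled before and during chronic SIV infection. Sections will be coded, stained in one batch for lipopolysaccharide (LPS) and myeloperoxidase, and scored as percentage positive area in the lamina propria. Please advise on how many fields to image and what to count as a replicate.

Staining stands in for damage here, and a proxy misleads if groups differ in something else that raises it. In antibody-based mapping of proteins on DNA, some sites give false peaks, probably because their DNA is simply easier to recover. Likewise, healthy African green monkeys can stain like infected rhesus despite intact epithelium and nearly clean nodes, which spoils rankings across species.

That problem requires different species baselines. These animals are all rhesus, each compared with itself, and within rhesus a rise in these markers is a useful sign of damage. Proceed as drafted.

1. Image 9–12 fields per biopsy at 200×.
2. Calculate 100 × positive area / tissue area, and average the fields.
3. Subtract each animal's preinfection value from its later one.
4. Test the ten differences for each marker, with the animal as the replicate.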